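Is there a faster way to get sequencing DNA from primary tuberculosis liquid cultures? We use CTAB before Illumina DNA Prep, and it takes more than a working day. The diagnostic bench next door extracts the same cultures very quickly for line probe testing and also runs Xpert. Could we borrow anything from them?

Most people stay with CTAB, assuming that alkaline kits leave DNA too denatured for tagmentation, but that assumption discards a workable option. Borrow GenoLyse if they have it. Lyse inactivated, washed, DNase-treated cells, ethanol-precipitate the cleared supernatant, and clean it with an equal volume of AMPure XP beads. Mapping and depth can match CTAB. Each reagent needs its own test, however, since Xpert buffer can give high yields and failed libraries. Screen with a roughly 600 bp mycobacterial PCR. The evidence is limited, so sequence a few cultures both ways before switching.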